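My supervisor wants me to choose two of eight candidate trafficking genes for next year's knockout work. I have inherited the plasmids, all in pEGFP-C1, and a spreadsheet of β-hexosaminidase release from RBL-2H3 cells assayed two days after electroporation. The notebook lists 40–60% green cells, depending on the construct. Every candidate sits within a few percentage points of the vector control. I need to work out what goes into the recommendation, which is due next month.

Release from a well sums all its cells, transfected or not. My candidates' effects are therefore roughly halved, and unequally so, which could scramble the shortlist.

I will remeasure before ranking. The backbone carries neomycin resistance, and just one day's selection can approach 90% purity. I will electroporate twice the cells, apply 0.6 mg/ml G418 during hours 24–48 to everything, vector included, then wash and assay equal live numbers. The evidence for this is narrow, so I will recheck green fractions and require a clear Munc13-4 enhancement before discarding any gene.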